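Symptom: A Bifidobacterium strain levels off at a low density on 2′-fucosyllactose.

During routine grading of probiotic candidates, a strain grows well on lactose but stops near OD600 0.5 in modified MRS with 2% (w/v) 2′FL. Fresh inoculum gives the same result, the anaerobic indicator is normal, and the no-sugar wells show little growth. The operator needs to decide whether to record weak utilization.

Possible cause: The sugar concentration may be above the strain's optimum. Final biomass can fall as 2′FL rises, and the standard dose can conceal close to half the achievable yield.

Action: Withhold the grade and test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% without altering inoculum or medium strength. Include a known utilizer and both lactose and no-sugar controls. Monitor three independent cultures per condition for about three days, as growth may resume after an early plateau.

Interpretation: Locate the maximum on a plot of blank-corrected final OD versus concentration, then reproduce it in a new run. The fraction missed is 1 − (OD at 2% / maximum OD). Record both readings with their concentrations and any revised grade. Run later screens near the optimum and at one additional level.

Caution: A simple acid ceiling cannot explain a downward slope. Investigate one with initial and final pH, residual sugar, a parallel lactose series and a different supplier's 2′FL. The effect is poorly documented and unexplained, so never scale up old readings to compensate.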